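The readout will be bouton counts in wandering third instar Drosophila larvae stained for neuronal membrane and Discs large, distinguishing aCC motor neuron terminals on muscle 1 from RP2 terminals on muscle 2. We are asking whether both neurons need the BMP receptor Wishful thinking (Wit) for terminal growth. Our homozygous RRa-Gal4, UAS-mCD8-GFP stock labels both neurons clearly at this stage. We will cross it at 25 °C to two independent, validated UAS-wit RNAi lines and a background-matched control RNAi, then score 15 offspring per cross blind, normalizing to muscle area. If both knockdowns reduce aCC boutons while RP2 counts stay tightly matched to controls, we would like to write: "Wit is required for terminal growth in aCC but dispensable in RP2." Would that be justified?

An unchanged RP2 count would tell you that the terminal grew normally in a larva carrying the driver and hairpin. To call Wit dispensable, you also need to know that RP2 actually lost it.

Two independent hairpins make off-target effects unlikely, and your matched control, blinding and area normalization cover background, bias and muscle size. Discs large helps separate RP2's small boutons from the larger type Ib boutons on the same muscle. Tightly matched counts would also argue against a large effect hidden by noise.

The driver is harder to dismiss. You see clear labeling in the homozygous stock, but the scored offspring will have only one copy of RRa-Gal4. Expression could then be weaker or patchy, and not necessarily to the same degree in both neurons, though findings on whether one copy is enough to label RP2 vary from lab to lab. Your membrane stain will show RP2 terminals whether or not that cell expressed Gal4. Even visible GFP would not settle it, because a stable reporter can accumulate from expression too weak or brief to deplete a receptor.

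Do the validation and the aCC phenotype cover this? They show that the hairpins can work, but both depend on the same driver, so both could fail in RP2 together. A partly depleted RP2 with enough Wit left to grow would look exactly like one that never needed it.

So the aCC claim would be supported, but "dispensable in RP2" would not yet be. In the actual offspring, score GFP-positive terminals and compare nuclear phosphorylated Mad in identified aCC and RP2 cell bodies with controls. Normal RP2 growth despite loss of that signal would support independence from canonical Wit signaling, whereas a retained signal would leave the question open. Until then, write: "RRa-driven wit RNAi reduced aCC bouton number without detectably changing RP2 bouton number."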